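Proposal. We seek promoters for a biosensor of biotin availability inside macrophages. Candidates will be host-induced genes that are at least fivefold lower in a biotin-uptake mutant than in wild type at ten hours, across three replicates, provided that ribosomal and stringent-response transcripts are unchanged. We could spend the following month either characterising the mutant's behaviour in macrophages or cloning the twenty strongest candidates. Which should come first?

Review. The safeguard in this paragraph treats the amount of something at one moment as proof that it is being made normally. Any such amount also depends on how fast material disappears. Cytochrome c in the cytosol of microglia, for example, can misrank mitochondrial damage, probably because some lines ship more of the leaked protein out in vesicles.

The doubtful proxy here is the ribosomal transcripts' share of the library, which can hold steady when synthesis has largely ceased. If this mutant becomes quiescent, almost any strongly host-induced promoter could pass your filter, and you might build twenty sensors with no specific response to biotin.

Characterise the mutant first. Unchanged ribosomal and stringent-response transcripts cannot rule out a general inability to turn genes on, and rescue with biotin would not demonstrate specificity either. Introduce an anhydrotetracycline-controlled reporter into both strains and confirm it in culture. In macrophages, give 300 ng/mL for two hours at one and ten hours, with vehicle controls and viable counts, and compare responding fractions with time-matched wild type. Clone the candidates only if the mutant still responds at ten hours.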